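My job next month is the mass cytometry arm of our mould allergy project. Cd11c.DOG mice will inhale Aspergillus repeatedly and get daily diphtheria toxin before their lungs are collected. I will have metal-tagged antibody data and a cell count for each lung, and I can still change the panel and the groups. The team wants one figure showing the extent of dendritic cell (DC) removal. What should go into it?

My DC total will come from pooling every MHCII+CD11c+ DC cluster, and changing the detector won't change that sum. In these lungs, CD64+ inflammatory DCs increase as conventional DCs disappear, so the total stays up despite effective toxin.

I therefore need separate clusters for XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs. I'll identify macrophages with MerTK and Siglec-F, since dropping all CD64+ events would erase the gain. I'll request wild types with matching mould exposure and injections. My figure will show each subset's number and share beside the total, gains included.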